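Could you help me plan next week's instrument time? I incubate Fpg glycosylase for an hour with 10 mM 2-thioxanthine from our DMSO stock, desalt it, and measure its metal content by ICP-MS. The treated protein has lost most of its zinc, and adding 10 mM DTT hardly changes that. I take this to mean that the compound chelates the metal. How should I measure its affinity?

Test for cysteine oxidation first. In DMSO, 2-thioxanthine can form a disulfide that attacks zinc fingers. Equimolar DTT may only halve the rate, which an hour's incubation hides.

Check your stock for disulfide by LC-MS. Then compare it with fresh, DMSO-free reduced compound, desalting samples at intervals from one minute to an hour. Run each without reductant, with equimolar DTT and with fivefold excess TCEP over compound, alongside compound-free controls. Fit zinc lost to A(1 − exp(−kt)) and compare k. Stock-dependent loss that TCEP suppresses points to oxidation. Confirm by non-reducing mass spectrometry.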